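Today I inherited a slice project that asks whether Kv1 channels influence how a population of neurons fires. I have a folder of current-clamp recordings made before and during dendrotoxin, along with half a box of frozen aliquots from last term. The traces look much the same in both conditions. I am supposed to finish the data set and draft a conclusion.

Unchanged traces could mean unimportant channels or inactive toxin, and extra recordings from that box cannot separate the two. Even properly frozen dendrotoxin may weaken within weeks. My first job is therefore to find the date it was dissolved and work out its age on each recording day.

I will treat anything beyond about four weeks as unverified, remembering that this is a precaution with no decay curve behind it. The real test is to perfuse the same batch through our rig and see whether spontaneous inhibitory currents increase in Purkinje cells. If they do, the old recordings gain support. If they do not, I cannot date the failure, and I will repeat with a new vial.

Even good toxin may lower threshold by just 1.5 to 4 mV, which sodium channel inactivation can mask if the cell depolarizes. With fast synapses blocked, I will inject current to restore the baseline interspike voltage before comparing averaged spikes. Until I have active toxin and intervals narrow enough to exclude a meaningful shift, my draft will say that the result is inconclusive.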